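Skimming my reading on plant extracts, I might have decided that if intestinal cells tolerate the top dose, they tolerate everything below it. That would be wrong. An ethanolic extract can make membranes leak at lower doses while sparing them at high ones, possibly because its harmful ingredients come out of solution.

The protein chapter had a similar trap. Folded molecules that aggregate lose the nuclear magnetic resonance signals from their rigid cores, so a concentrated sample can appear unfolded. In each case, a substance prone to leaving solution conceals its character when there is plenty of it.

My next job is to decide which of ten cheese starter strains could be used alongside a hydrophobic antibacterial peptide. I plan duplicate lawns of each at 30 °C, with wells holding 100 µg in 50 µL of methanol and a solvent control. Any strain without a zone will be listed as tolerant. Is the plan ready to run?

I would be letting one concentrated dose of a greasy material speak for all lower doses, though the response may fall along the way. My starters correspond to the intestinal cells, and an unbroken lawn to the absent leakage. I could approve a strain that smaller amounts would inhibit. The resemblance is only a pattern, since I have no evidence that this peptide aggregates as the protein does.

The plan isn't ready. For reasons still unknown, a hydrophobic peptide can produce its biggest zone near 5 µg and nothing at 50 or 100. The evidence covers one organism, so each strain needs its own series. I'll use 0.05, 0.5, 5, 50 and 100 µg, diluted from one stock into equal volumes. Wherever there is inhibition, I'll add twofold steps to find where it begins and ends. Only strains unaffected throughout will be listed as tolerant, and only for this assay and range.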